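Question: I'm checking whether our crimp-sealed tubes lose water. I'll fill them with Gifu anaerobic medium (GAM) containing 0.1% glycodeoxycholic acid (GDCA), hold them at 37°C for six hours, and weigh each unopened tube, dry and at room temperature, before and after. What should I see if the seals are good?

Best answer: Expect no change beyond your balance's repeatability, for the following reason.

A mixture that changes consistency during incubation spoils measurements that rely on withdrawing part of it. Your recipe may do just that, since GAM with 0.1% GDCA has been reported to set gradually, cause unknown. For hourly OD600 sampling, people need 0.05%, although taurodeoxycholic, glycocholic and taurocholic acids all work at 0.1%.

But you withdraw nothing, and a closed tube has the same mass whether its contents are liquid or solid. Even complete setting couldn't imitate a leak. Keep the recipe, weigh as planned, and reject any seal whose tube loses weight.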